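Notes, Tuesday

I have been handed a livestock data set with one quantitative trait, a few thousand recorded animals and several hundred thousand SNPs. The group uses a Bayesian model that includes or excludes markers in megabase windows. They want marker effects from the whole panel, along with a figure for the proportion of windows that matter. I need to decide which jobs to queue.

My first impulse is to put a flat prior on the proportion, P, and run everything at once. But I have around a hundred markers per record. Under a common variance, empty windows could get in by soaking up noise, and I might see P near one. A second chain would be no safeguard, since both could inflate together.

Could I free the variance in each window? Then a window has two ways to go quiet, and P would hardly leave where I put it.

What I am after is a property of the causal loci, so I don't need every marker to estimate it. I'll queue a common-variance pilot on about 50,000 evenly spaced SNPs, starting at 0.04 and 0.4.

Even that can inflate if records are too few, and it is unproven on real traits. I'll simulate known values of P on these genotypes. If I miss them, I'll thin again or report an assumed range.

If it passes, the full panel runs with P fixed at the pilot's posterior mean, then at each credible limit.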